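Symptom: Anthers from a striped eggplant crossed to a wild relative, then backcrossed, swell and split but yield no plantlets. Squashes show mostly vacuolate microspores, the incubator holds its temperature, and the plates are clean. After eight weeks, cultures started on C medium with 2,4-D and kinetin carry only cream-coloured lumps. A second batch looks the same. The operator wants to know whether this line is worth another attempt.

The induction medium can decide whether properly staged eggplant anthers make callus or embryos. Repeating the same recipe is unlikely to help, and its failure does not show that the line is incapable.

Remedy: Make up 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with no auxin. Hold buds from young plants at 4 °C for 24 hours, sterilise their surfaces and lay the anthers concave side down. Keep them dark at 35 °C for eight days, then at 25 °C with 16 hours of diffuse light. After induction, subculture every 15 days on 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.

Check: Look for globular structures in the first week, verifying them by sectioning, and for cotyledonary embryos at about a month. Ignore filament callus, which is somatic. Confirm the origin of plants by flow cytometry and markers heterozygous in the donor.

Caution: This remedy rests on a few related genotypes. Run three plates of 15 anthers on each medium before scaling up.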